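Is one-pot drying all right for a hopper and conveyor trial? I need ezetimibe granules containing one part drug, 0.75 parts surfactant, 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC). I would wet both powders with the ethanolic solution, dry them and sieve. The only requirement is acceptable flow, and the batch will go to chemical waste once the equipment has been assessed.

Yes. The timing of MCC addition matters when these granules must release drug quickly, since drying everything together halves early release compared with blending MCC in afterwards. That ranking varies between labs and drugs, and calls for a dissolution check when release counts.

Your batch only has to flow. With ten parts MCC, either route gives a Carr's index of roughly 20% or less. Confirm it as usual with 100 × (tapped density − bulk density) / tapped density. Keep the full amount of MCC and dry it all in one pot.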